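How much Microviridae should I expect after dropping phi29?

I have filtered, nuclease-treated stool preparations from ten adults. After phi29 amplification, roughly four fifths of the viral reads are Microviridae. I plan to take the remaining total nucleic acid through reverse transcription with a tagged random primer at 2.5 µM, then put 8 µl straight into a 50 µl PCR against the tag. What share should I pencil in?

Plan for about four fifths again, or somewhat more, using each donor's phi29 library as that donor's baseline.

Since phi29 favors small single-stranded DNA circles, removing it sounds as though it should remove most Microviridae reads, particularly when you have no second-strand step. That guess can be tenfold too low or worse. Reverse transcriptase also copies DNA, and single-stranded genomes accept primers while double-stranded ones stay closed. Your PCR then inherits up to 2.5 µM × 8/50 = 0.4 µM tagged random primer. That is an ordinary working concentration, enough to supply the second tag.

Your new protocol, a form of sequence-independent single-primer amplification, may therefore share the old one's preference. Matching results would not prove that Microviridae really dominate. For that, use quantitative PCR on unamplified extract, targeting your leading Microviridae and double-stranded phages.

The mechanism is plausible but untested, and labs report mixed results. Run a few extracts first and compare within donors. Keep the transfer step fixed, because adding a cleanup could change the answer.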